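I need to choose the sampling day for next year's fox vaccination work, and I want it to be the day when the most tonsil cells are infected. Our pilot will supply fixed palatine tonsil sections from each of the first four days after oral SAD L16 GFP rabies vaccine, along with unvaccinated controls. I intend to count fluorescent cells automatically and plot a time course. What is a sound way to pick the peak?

Each point on your curve will come from cells that hold enough fluorescent GFP to cross a threshold after fixation. That need not include every infected cell. By day 2, fox tonsil contains both green cells with moderate nucleoprotein (N) staining and cells with stronger N but no detectable GFP. The signal seems to tilt toward N over days 2 and 3, though the effect has no measured size. A falling green count could therefore put your peak too early.

Settle what you are counting before you choose a day.

1. Immunostain every time point for N, including the controls. Include day 1, since you cannot assume that the signals match completely even then.
2. Keep acquisition settings constant, and derive the cutoff for each channel from the unvaccinated sections.
3. Have the software detect candidates in the N channel, regardless of GFP. This is the main change. It gives you a usable count, though whether that count is closer to the truth remains open.
4. Store GFP status for each candidate as a tentative indicator of ongoing viral gene expression.
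5. For each fox, calculate double-positive and N-only cells per square millimetre, and divide N-only cells by all N-positive cells. Plot these by day, letting your own sections show what happens on day 4.
6. If N-only cells are frequent or gaining ground, stain for epithelial and phagocyte markers. They might be infected cells that retained N after losing GFP, but they might also be debris or phagocytes, which could push the apparent peak too late.

Take the peak from the GFP curve if N-only cells remain scarce. If they do not, add the intact, inclusion-bearing epithelial N-only cells to the double-positive count, since they have been infected whether or not replication continues. Plot phagocytes and debris apart, and choose the day when the combined infected-cell density is highest.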